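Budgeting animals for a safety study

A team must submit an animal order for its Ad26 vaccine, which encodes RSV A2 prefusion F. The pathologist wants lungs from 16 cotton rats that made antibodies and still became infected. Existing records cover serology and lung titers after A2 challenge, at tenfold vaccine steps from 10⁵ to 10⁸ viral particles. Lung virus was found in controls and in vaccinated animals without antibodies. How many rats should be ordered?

Among vaccinated animals, lung virus appears only where antibodies are missing. Matched protection is thus nearly all-or-none, and at a yield on the order of one useful animal per hundred, no reasonable order will suffice. Tenfold more A2 barely changes that yield and tends to inflame control and vaccinated lungs alike.

Budget for a different design. Challenge seven weeks after vaccination with 10⁵ pfu of RSV B Wash 18537, and concentrate animals at 2×10⁵ to 6×10⁵ viral particles, favoring the lower end. A marginal response can let the other subgroup through, whereas doses from 10⁶ upward largely cross-protect.

Because this window rests on one vaccine and one B strain, first pilot the lot in two- to threefold steps, seeking about three quarters seroconversion. Then divide the number needed by the fraction that were both seropositive before challenge and plaque-positive five days after it. If that fraction were 0.4, the order would be 16/0.4 = 40, plus a margin. Add protective-dose groups and mock, prior-infection and formalin-inactivated vaccine controls.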